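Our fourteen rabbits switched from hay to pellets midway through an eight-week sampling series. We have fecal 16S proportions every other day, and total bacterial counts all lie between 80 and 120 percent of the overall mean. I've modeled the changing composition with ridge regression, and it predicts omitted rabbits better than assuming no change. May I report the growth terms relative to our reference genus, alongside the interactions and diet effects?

Yes, report all three. Growth terms from log-ratio Lotka-Volterra fits become suspect when total load swings widely, with the variance of mean-scaled load approaching or exceeding 1. Your totals stay within 20 percent of their mean, which limits that variance to about 0.04. Treating load as constant is therefore reasonable, and you can expect fair agreement with an absolute fit, including for growth. Keep your existing analysis, state the range of the totals, and label each coefficient as a difference from the reference genus.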